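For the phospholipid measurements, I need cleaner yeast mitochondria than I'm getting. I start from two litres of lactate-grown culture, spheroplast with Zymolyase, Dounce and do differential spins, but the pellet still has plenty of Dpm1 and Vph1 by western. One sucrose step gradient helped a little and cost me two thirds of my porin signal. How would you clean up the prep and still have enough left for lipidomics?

I'd remove more contamination before the gradient, then run one lightly loaded gradient. Some Dpm1 will remain because ER is tethered to mitochondria, but Vph1 should drop substantially.

1. Grow four to six litres to an OD600 of about 1 to 2, since older cells digest poorly.

2. After DTT pretreatment, digest with about 3 mg of Zymolyase 20T per gram of cells for 30 to 45 minutes at 30°C. Check that a sample clears when diluted in water.

3. Dounce about 15 strokes on ice in 0.6 M sorbitol, 10 mM Tris pH 7.4, 1 mM EDTA and 1 mM PMSF. Re-extract the first debris pellet to improve yield without harsher shearing.

4. Clear at 1,500 g and 3,000 g for five minutes each, then pellet at 12,000 g for 15 minutes. Resuspend gently with a cut tip and repeat the last two spins, discarding any loose, pale upper layer.

5. For an SW41 tube, layer 1.5 ml of 60%, 4 ml of 32%, and 1.5 ml each of 23% and 15% sucrose in 10 mM MOPS pH 7.2 with 1 mM EDTA. Load only a few milligrams, because overloading traps contaminants, and spin at 134,000 g for an hour.

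6. Collect the 32/60% interface, dilute slowly with at least three volumes of isotonic buffer, and pellet at 12,000 g. Too little dilution leaves mitochondria in the supernatant, which could explain your loss.

Blot equal proportions of every fraction to find where porin goes, and equal protein to judge purity. If ER remains high, try a Nycodenz gradient instead, which is osmotically gentler.

Ask your facility how much they need, as 50 to 100 µg of protein is often enough, making one-third recovery ample. Snap-freeze aliquots and submit some homogenate too. Enriched cardiolipin and low phosphatidylserine will give you an independent check on purity.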